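This method tests whether microparticles from cultured cells carry a surface antigen, using direct or latex bead flow cytometry. Judging staining only against isotype or particle-free controls gives false positives. On human leukocyte microparticles pelleted from serum-free cultures, antibodies to other leukocyte lineages often stain above isotype, while expected markers reach at most about twice isotype. On beads, CD19 and CD90 antibodies each stain both B-cell and stromal particles.

The antibodies probably bind particles independently of their target, although accompanying debris or antibody aggregates could instead produce the signal.

Whatever the cause, prepare particles identically from at least two antigen-negative cell types. One can mislead: CD19 antibody stains stromal particles but leaves platelet particles negative. Stain equal amounts of test and negative particles with the same antibody at the same concentration. Include an isotype, antibody alone and a known positive, such as CD41 on platelet particles. Accept only signals reproducibly above every negative. Otherwise, report that no specific staining was detected.

With beads, also test each antibody on blocked, particle-free beads. Blocking can fail, but with small vesicles, glycine plus 5% bovine serum albumin, or glycine plus IgG on antibody-coated beads, can keep this control clean. If yours is clean, staining after coupling is reasonable.

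If bead background persists, try staining before coupling. One way is to incubate 15 µg of particle protein (60 µg for the platelet positive control) in 100 µl PBS with 10 µl of titrated antibody for 15 minutes. Wash at 20,000 × g for one hour at 4°C and resuspend in 1 ml PBS. Add 1 µl of 4 µm aldehyde sulfate beads, agitate gently overnight at 4°C, and wash at 300 × g for 10 minutes. Process antibody alone and negative particles identically, since wrong-lineage staining still occurs with this order.

Pelleting can retain antibody aggregates. In single-vesicle cytometry, small vesicles lacking an antigen can appear mostly positive after a 100,000 × g wash, yet nearly negative after size-exclusion or TIM4-affinity washing. At 20,000 × g, check your antibody-only and negative particle controls before changing washes.

Isotype comparison gives the right answer for CD41 on platelet particles, which stain at roughly ten times isotype when gated on annexin V. That ratio is not a cutoff. The method requires particles of known origin and does not transfer directly to plasma or urine. For cultured material, including exosomes and particles from activated cells, run antigen-negative particles for every antibody by default.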